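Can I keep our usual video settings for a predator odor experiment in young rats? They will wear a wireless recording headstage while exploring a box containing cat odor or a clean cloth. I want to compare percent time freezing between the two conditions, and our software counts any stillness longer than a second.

Thresholding stillness is standard, but it also counts rest. Mice can end up leaning a transmitter on the floor or wall, making rest and freezing indistinguishable. The load may be too great, or the device may be unfamiliar. Your rats might behave similarly, so film three or four implanted, unexposed animals side-on for full sessions with and without it, counterbalancing order. If propping or extra immobility appears, see whether lighter or supported hardware helps by refilming. Keep your settings if posture and mobility are normal. Otherwise, measure freezing in separate rats without headstages.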